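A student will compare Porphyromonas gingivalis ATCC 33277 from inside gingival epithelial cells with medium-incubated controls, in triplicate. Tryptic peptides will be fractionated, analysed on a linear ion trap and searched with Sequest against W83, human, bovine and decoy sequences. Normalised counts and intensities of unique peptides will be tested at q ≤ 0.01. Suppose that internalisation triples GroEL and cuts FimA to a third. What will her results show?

She should see GroEL rise roughly threefold, but will probably miss the fall in FimA, or have too few peptides to call it significant.

Sequest identifies spectra by comparing them with database peptides, and a single substitution usually prevents a match. Does searching W83 in place of her own strain lose enough peptides to matter? For most proteins it does not. GroEL is abundant and highly conserved, and its few unmatched peptides would be lost from both conditions, preserving the ratio.

FimA, however, is among the proteins that vary most between strains. ATCC 33277 has type I FimA, whereas W83 encodes type IV, and their sequences differ so extensively that few, if any, tryptic peptides will be identical. Any shared peptide could still show the decrease, but sparse measurements in triplicate are unlikely to reach q ≤ 0.01. Decoys control false identifications and will not reveal these omissions.

She should search the same spectra against ATCC 33277, retaining the human, bovine and decoy sequences. That should recover FimA and its roughly threefold decrease without new samples.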